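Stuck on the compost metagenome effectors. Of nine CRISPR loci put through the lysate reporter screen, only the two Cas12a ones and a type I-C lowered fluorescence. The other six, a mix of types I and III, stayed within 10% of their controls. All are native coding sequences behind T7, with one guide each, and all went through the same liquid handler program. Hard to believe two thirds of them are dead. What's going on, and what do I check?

Most likely the six aren't making enough assembled complex. Your hits are the simplest systems: Cas12a is one protein, and I-C Cascade needs only three different ones. Larger complexes fail if a single subunit translates poorly, which is common with native codons and ribosome binding sites. The hits also make a general liquid handler fault unlikely, though its timing may not suit type III.

I'd check these in order:

- Test expression of each subunit separately, using fluorescent lysine labeling or a small tag, with I-C as the benchmark. Check the soluble fraction too. Give poor expressers their own T7 construct and a strong ribosome binding site, and recode the start or the whole gene.
- Make sure the crRNA can mature. Most type I and III systems need Cas6, which may lie outside your cloned region, whereas Cas12a and I-C Cas5 do their own processing. Confirm array orientation, use full repeats on both sides of the spacer, and look for genes truncated at contig ends.
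- Revisit the targets, since one guide is a weak test. Try three per locus. For type I, target in or near the promoter so binding alone represses, and use a PAM library if the PAM is a guess. For type III, the guide must complement the mRNA, and the target flank should not pair with the crRNA's repeat tag. Aim early in the transcript, since an active complex may not repress at a late site. Include any associated Csm6 or Csx1 to amplify the response.
- Match the timing to the system. For type I, allow time for assembly by expressing the effectors for two to four hours before adding a low dose of reporter, ideally with fresh mix. For type III, start with all plasmids added together, because preexpression can erase III-A Csm repression. The cause is unknown, and other type III systems may differ. Compost also harbors thermophiles, so compare your usual temperature with 37°C.

The quickest first pass is one plate with new guides, with and without preexpression, alongside the expression gel. Give each schedule its own nontargeting controls. If your program adds reporter after a preincubation, also retest the original type III guides without that delay. Rescue by either schedule points to timing or yield, rescue by one guide points to targeting, and missing bands tell you what to rebuild.

If soluble subunits still do nothing, coexpress them in E. coli, pull down a tagged subunit, and test binding or cleavage at 37 to 60°C before calling the locus inactive.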